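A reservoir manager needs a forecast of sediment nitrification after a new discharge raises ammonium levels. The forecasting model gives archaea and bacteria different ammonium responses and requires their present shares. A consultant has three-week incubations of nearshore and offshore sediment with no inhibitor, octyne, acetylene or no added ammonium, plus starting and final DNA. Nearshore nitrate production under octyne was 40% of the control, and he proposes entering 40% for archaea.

**Question 1. Why could that entry spoil the forecast?**

Bacteria can stay active in sediment despite octyne. Even without growth, the rate ratio equals a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity left. Archaea could therefore contribute anywhere from nothing to about 40%, and the forecast might apply archaeal kinetics to bacterial work.

**Question 2. What should he measure before entering anything?**

He should assay both groups' amoA in every treatment's starting and final DNA. Rising bacterial copies alongside nitrate accumulation under octyne reveal failed suppression, assuming ammonia oxidation is their only means of growth. Plentiful archaeal copies would not justify his figure, since abundant cells may oxidize little.

**Question 3. If bacteria grew, how does he get usable inputs?**

He should fit Monod oxidation kinetics with growth and decay to nitrate and gene counts from all treatments, using literature priors. Bacterial f is one without inhibitor, zero under acetylene, and estimated under octyne, separately for nearshore and offshore sediment. Integrating each group's uninhibited rate gives the shares, whose uncertainty belongs in the forecast.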